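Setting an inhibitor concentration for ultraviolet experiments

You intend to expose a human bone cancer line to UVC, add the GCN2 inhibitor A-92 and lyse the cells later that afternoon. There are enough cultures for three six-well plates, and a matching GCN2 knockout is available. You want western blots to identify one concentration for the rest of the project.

Likely trap: Increasing the dose until phospho-GCN2 Thr899 disappears can overshoot. In irradiated U2OS cells, this band remains strong at about 5 µM A-92, which already blocks the phospho-eIF2α increase. Roughly fourfold more drug elevates phospho-eIF2α without UVC.

Possible causes: A trace of kinase activity might maintain Thr899 while losing out to phosphatases on eIF2α, or Thr899 might gain its phosphate before the drug acts and shed it slowly. In the latter case, earlier dosing could close the gap.

Check: Findings vary among laboratories, so titrate in your own line. Test vehicle and 1.25, 2.5, 5, 10 and 20 µM, each with and without UVC, on the project's schedule. Probe Thr899, eIF2α Ser51 and both total proteins. Use the knockout to confirm that the Ser51 increase requires GCN2.

Action: If the two phosphosites decline in step, use either. If only Ser51 responds, begin with the smallest concentration that removes the GCN2-dependent increase in phosphorylated over total eIF2α and leaves unirradiated cells at baseline.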